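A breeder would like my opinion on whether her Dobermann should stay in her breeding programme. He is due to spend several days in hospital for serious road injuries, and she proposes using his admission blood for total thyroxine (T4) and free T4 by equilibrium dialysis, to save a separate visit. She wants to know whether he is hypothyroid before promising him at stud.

The timing matters most here. An acutely ill dog in hospital can have low total T4 and low dialysis free T4 with nothing wrong with his thyroid. Taking that pair at face value could retire a sound sire and medicate him permanently.

Before paying for dialysis, I will ring the laboratory, because performance is uneven between them. Reportedly, some 40% to 97% of dogs in that position read normal. I want its figure for patients with low totals that were eventually shown to be unaffected, since adding those with normal totals makes the test look better. Without one, I would need admission values from 20 or so such dogs, rechecked regardless of result. That will not be ready for this breeder, so I would quote her the entire span.

Even an excellent local figure would leave me repeating a low value, and the mating can wait. I will advise testing two to four weeks after he comes home, later if he has not recovered, and give my breeding opinion then.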